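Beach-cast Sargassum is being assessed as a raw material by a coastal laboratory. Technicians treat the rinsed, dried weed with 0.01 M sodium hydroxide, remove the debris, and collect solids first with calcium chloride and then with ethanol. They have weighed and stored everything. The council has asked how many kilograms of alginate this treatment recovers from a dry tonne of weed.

Follow the alginate through the process. Weak alkali leaves much of it in the debris. What dissolves then divides between the calcium solid, the ethanol solid and the final liquid. Meanwhile, fucoidan dissolves and can accompany salts into the calcium solid, making it richer in fucose than in mannuronic acid.

Recovered alginate is therefore C × a + E × b, where C and E are kilograms of washed, dry calcium and ethanol solids per dry tonne, and a and b are their alginate shares. Quoting C sets a to one and b to zero. The first assumption can exaggerate that solid's alginate severalfold, conceivably tenfold, and the second overlooks any that escaped calcium.

To obtain the shares, break each solid into sugars with sulfuric acid and quantify them by anion-exchange chromatography. Add the mannuronic and guluronic acid mass fractions, adjusted for losses from a parallel alginate standard. Multiply by 0.907 to discount water gained during hydrolysis. Measure fucose too before labelling either product.

The likely error rests on sparse kelp evidence, so only this assay can settle it for Sargassum.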